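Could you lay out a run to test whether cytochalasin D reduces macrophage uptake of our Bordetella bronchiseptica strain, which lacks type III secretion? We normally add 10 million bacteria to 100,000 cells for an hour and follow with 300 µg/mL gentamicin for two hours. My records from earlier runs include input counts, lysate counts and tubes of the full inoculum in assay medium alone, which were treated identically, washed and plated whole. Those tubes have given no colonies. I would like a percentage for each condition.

Your existing conditions will do. A dose like yours becomes a concern when a cytotoxic strain forces the antibiotic step down to about 30 minutes. Complete killing can then take around 1 mg/mL, and anything left alive outside is scored as uptake. Your tubes without macrophages show that two hours at 300 µg/mL already clears the entire inoculum, so there is no reason to raise it.

1. Seed 100,000 macrophages per well, with triplicate wells for cytochalasin D and for solvent alone. Include uninfected wells for both treatments.
2. Pretreat for 30 minutes at your working concentration of inhibitor, and keep it present during infection.
3. Add 10 million bacteria per well and incubate for an hour at 37 °C. Plate dilutions of the suspension to establish the actual input.
4. Wash, then apply 300 µg/mL gentamicin for two hours. Carry your customary tube along with the wells.
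5. Sample the medium for lactate dehydrogenase to confirm that the infected cells are as intact as the matching uninfected ones. If release is higher, use fewer bacteria or a shorter infection.
6. Wash off the antibiotic gently, check that the monolayers are still attached, and lyse with 0.5% Triton X-100.
7. Plate the lysate both undiluted and diluted, since the inhibited wells may give few colonies. Convert the counts to colony-forming units (CFU) per well.
8. Calculate percent recovery as 100 × recovered CFU / input CFU. Average the triplicates, and divide the inhibitor value by the solvent value.

Repeat the run on at least three separate days, and treat each day as one replicate. The plates count bacteria that both entered and stayed alive until lysis, so support any difference with microscopy that separates internal bacteria from those on the surface. You can then report the percentages directly, with no background correction.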